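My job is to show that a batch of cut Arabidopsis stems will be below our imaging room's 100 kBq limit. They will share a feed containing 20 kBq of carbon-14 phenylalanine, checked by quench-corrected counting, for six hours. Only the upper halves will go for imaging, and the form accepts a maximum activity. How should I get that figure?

The obvious worry is that quenching hides counts, but our counting already corrects for it.

More interesting is that I'd be attributing all the label lost from a solution to one piece of tissue. That exaggerates its share whenever material also goes elsewhere. It will here: free label is typically 20–30 times lower above the basal 2 cm, probably through capture for lignin, though a tracer dose may behave differently. I couldn't estimate an upper free pool this way.

Yet I only need a ceiling. Retention at the base can only lower what enters the room, and even the entire dose is under the limit. No gradient could change the decision.

I'll subtract the activity left in the feed from the starting activity and enter that as the maximum.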